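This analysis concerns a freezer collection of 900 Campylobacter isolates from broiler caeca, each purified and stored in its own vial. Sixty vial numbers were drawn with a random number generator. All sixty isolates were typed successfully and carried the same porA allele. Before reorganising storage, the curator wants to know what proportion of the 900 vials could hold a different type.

**Choice of analysis.** Matching isolates can mislead when they are used to describe a gut or a plate's total growth, because some abundant types are seldom picked as colonies. Those questions require deep amplicon sequencing of the sample and a plate sweep. Our target population is the vials themselves. Every vial had an equal chance of selection, and none dropped out during typing, so colony behaviour could not influence the draw. We will use the standard binomial limit.

**Calculation.** If a fraction p of vials holds other types, the chance of missing them in 60 independent draws is (1 − p)^60. Setting this to 0.05 gives an upper limit of 1 − 0.05^(1/60), or 4.9%. Sampling without replacement makes this slightly conservative.

**Reporting.** We will state that the observed type dominates the collection and that, with 95% confidence, no more than about 44 vials hold another. No further sequencing is needed. The statement will concern stored porA types, each of which may include several strains, and will not extend to the source birds.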